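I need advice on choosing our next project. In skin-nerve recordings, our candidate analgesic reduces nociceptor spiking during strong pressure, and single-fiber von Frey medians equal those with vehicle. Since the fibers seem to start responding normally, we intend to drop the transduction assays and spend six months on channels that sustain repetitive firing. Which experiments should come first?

First check that the fibers really start responding normally. Filaments are spaced roughly twofold apart, so even a 50% threshold rise can leave medians equal. Drive a feedback-controlled probe continuously from 0 to 100 mN over 10 seconds on each fiber's most sensitive spot, matching tip and rate between groups. Compare force at the first evoked spike. Treat the drug's action as purely suprathreshold only if the confidence interval excludes a meaningful increase, and keep the transduction assays meanwhile. Evidence favoring ramps is indirect, so collect filament values from those same fibers as a check.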